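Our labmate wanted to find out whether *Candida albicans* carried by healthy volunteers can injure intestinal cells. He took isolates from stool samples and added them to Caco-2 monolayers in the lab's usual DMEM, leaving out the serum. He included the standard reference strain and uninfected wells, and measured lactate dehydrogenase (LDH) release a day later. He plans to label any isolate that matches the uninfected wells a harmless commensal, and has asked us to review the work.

Those labels could mistake an unsuitable medium for a harmless fungus. Damage relies on hyphae and their toxin, candidalysin. Most vaginal isolates filament poorly in serum-free DMEM and may cause no reproducible damage there, although they do in RPMI-1640. The reference strain filaments so readily that it works in either, so it cannot vouch for the others.

That knowledge is limited to vaginal isolates and A431 cells, and even there the DMEM damage evidence is slight. Stool isolates on Caco-2 cells need their own medium comparison, which we recommend running this way.

1. Seed 96-well plates at about 5 × 10⁴ cells per well and grow to confluence with 10% serum, using RPMI for the RPMI arm if the cells tolerate it.
2. Withdraw serum overnight, with one set of wells in RPMI and another in DMEM.
3. Give each well 100 µL of its medium, free of serum and phenol red. Serum would add background LDH and push even poor filament formers into hyphal clumps.
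4. Suspend several isolates and the reference separately in the matching medium. Add 100 µL to deliver one yeast per 100 epithelial cells, or 500 yeasts for 5 × 10⁴ cells. Treat this dose as a starting point, and keep uninfected wells for both media.
5. Hold the plates at 37°C in 5% CO₂ for 24 hours. Examine infected wells for hyphae and uninfected wells for intact monolayers.
6. Spin gently and measure supernatant LDH. Within each plate and medium, calculate 100 × (isolate − uninfected)/(reference − uninfected).
7. Repeat independently, then screen the collection in the medium that keeps control cells healthy and lets the volunteers' isolates consistently exceed background.

He should take modest signals seriously, since vaginal isolates usually cause only 10–30% of the reference's damage even in RPMI. If nothing but the reference registers in either medium, he should question the conditions before calling any isolate harmless.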